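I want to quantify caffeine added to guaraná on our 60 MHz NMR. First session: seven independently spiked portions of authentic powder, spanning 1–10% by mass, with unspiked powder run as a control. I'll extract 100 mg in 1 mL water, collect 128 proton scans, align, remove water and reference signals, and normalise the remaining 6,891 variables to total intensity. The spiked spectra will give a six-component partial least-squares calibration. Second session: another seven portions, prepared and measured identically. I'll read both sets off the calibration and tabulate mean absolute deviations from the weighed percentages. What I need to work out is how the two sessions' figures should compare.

The first session's mean absolute deviation will be essentially zero, and the second's will be clearly larger, by an amount only measurement can establish.

Seven mean-centred spectra span at most six independent directions, so six components can reproduce all seven weighed percentages exactly, noise included. They would fit arbitrary percentages equally well. Reading those spectra back therefore says nothing about accuracy. The second set brings fresh noise and extraction variation, so the gap will appear even if both sessions are performed equally well.

Only the second figure estimates prediction error. Choose fewer components, probably one or two, by leave-one-out cross-validation within the first set, and keep the second as an independent test.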